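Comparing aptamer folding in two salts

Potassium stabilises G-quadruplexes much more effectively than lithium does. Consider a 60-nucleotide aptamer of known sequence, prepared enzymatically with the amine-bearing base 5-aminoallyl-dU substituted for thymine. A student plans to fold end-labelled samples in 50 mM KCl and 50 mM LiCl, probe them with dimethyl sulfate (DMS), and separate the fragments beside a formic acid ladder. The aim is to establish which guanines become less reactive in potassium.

Enzymatically prepared aptamer DNA is cleaved at 5-aminoallyl-dU by both formic acid/piperidine and DMS/piperidine treatment. Positions that would be blank with thymine thus acquire the appearance of guanine. Conventional counting goes out of step at each such band, although the lanes remain consistent with each other.

To probe the samples, add 2 μl of 10% DMS to 20 μl for 2 minutes at room temperature. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Prepare the ladder from the same modified DNA.

Interpretation begins with the written sequence, on which all substituted positions are marked. Ladder bands are allocated among A, G and aminoallyl-dU, and DMS bands between G and aminoallyl-dU. Because it is not established that every substituted site yields a band, each is allowed one but none is required to have one.

The two salts can then be compared as usual. Label the aminoallyl-dU bands separately, and report as protected only those guanines that are cleaved less in potassium than in lithium.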